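Why would an inhibitor increase what it is meant to suppress? Aminooxyacetate, aimed at an enzyme that makes hydrogen sulfide, can make bacteria release more. It probably also inhibits chemically related enzymes that use sulfide up, while other sources remain active.

In neuronal dendrites, N-type calcium channel blockers can raise calcium entry, because coupled potassium channels open less and the spike broadens. T-type blockers shrink the spike, probably exaggerating their own target's share. In each case a neighbouring process enters the measurement, and its effect determines the direction of the error.

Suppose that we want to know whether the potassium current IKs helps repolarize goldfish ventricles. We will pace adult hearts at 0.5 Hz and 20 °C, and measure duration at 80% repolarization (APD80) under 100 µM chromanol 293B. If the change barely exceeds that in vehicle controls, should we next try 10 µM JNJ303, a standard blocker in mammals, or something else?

Trying inhibitors until one gives a clear difference favours those with additional actions. A reversed response announces trouble, but one in the expected direction is easily accepted. This case would resemble the T-type blockers: APD80 replaces calcium, and any other prolonging action is added to IKs. We might report an important current where there is little.

Zebrafish give grounds for suspicion. JNJ303 barely inhibits their Kv7.1/KCNE1 channel (IC50 above 100 µM), yet 10 µM prolongs APD80 by around 16%, probably off-target. Goldfish need their own test. With the other target unidentified, we cannot simply block it first, as one can the dendritic potassium channel.

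The next experiment should make repolarization depend more on IKs. Block IKr with E4031, starting from the zebrafish protocol of 10 µM for 30 minutes, and add chromanol once the baseline settles. An IKs effect should grow, and APD80 − APD25 should lengthen. In zebrafish, JNJ303 detectably satisfies neither condition. Require both of any candidate drug, and confirm its potency on goldfish Kv7.1, with and without KCNE1, in oocytes.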